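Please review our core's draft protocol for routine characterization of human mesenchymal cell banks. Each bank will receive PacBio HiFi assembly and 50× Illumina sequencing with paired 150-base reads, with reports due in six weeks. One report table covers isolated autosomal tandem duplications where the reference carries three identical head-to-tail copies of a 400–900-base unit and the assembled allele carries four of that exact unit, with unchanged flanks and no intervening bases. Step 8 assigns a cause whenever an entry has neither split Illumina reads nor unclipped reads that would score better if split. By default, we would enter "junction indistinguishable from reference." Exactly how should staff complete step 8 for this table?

Let's write the reference as left flank, U U U, right flank, and the assembled allele as left flank, U U U U, right flank. The default label would mislead if the extra copy created a sequence that reads could have revealed, and we blamed the repeat for what was really poor coverage or an aligner's mistake. So we need to know whether any 150-base read from the longer allele can be new.

We have three kinds of boundary: left flank into U, U into U, and U into right flank. All three already occur in the reference. The fourth copy adds another U-to-U join, and with identical units and no intervening bases, it matches the existing two exactly. Since each unit is at least 400 bases long, a read crosses at most one boundary. Every error-free read therefore aligns to the reference end to end, and splitting cannot improve its score.

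Could low coverage or aligner settings still be the true cause for some entry? We would get the same absence with unlimited depth and a perfect aligner, so neither is needed to explain it. A variant copy or a few inserted bases could make a junction distinctive, but the table's definition excludes both. Read depth, and occasionally a long read pair, might carry information about copy number, but step 8 asks only why split evidence is missing.

We might also worry that the assembly miscounted. Four copies span just 1.6 to 3.6 kilobases, comfortably within a HiFi read with both flanks, and the label makes no claim that Illumina confirmed the count anyway.

That leaves no real risk of assigning the wrong cause, because it follows from the criteria for inclusion in the table. Staff should enter "junction indistinguishable from reference" for every entry that reaches step 8, with no further investigation.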